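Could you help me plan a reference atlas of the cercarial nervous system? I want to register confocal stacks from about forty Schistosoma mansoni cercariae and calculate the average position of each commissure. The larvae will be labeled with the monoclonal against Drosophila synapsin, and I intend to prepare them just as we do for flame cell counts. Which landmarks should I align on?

Align on the cephalic neuropil and longitudinal cords, but first make sure your preparation preserves their labeling. Flame cell protocols may include Proteinase K, which impairs synapsin staining, probably by digesting the epitope. Registration cannot recover an unlabeled commissure, so your atlas could omit real anatomy.

Fix fresh larvae in 4% formaldehyde for 2 hours, rinse, and permeabilize for 20 minutes in 1% SDS in PBS. Use no protease. Before averaging, inspect each stack for neuropil, head cords, commissures and both tail cords. Bright flame cells are no assurance, because their labeling survives digestion.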